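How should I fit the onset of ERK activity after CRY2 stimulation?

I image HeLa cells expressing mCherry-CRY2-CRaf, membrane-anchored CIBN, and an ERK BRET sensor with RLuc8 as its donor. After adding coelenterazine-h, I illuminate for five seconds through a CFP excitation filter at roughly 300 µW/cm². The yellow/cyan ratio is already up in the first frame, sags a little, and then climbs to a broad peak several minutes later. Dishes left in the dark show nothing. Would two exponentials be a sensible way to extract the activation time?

Change your stimulus before fitting anything, because the early phase may come from the reporter itself. A CFP excitation filter passes light near 440 nm, which can suppress emission from RLuc8 with coelenterazine-h. The effect wears off within about two minutes, which would explain your sag. The substrate absorbs in that region and may temporarily affect the enzyme, though that explanation is unproven.

Dividing the channels does not rescue you. The ratio gets multiplied by (1 − y)/(1 − c), where y and c are the fractions of yellow and cyan lost. If cyan alone dropped by 15%, you would see an apparent response of about 18%.

The main fix is to give one 100 ms pulse at 490 nm, through a filter tight enough to block light around 440 nm. Although this is off CRY2's peak, it can still recruit the protein and start kinase signaling.

Pick your fields and focus using mCherry, so that nothing is activated beforehand. Then tune the dose, which is irradiance times exposure. A reasonable start is 55 µW/cm² for 0.1 s, or 5.5 µJ/cm². Keep the weakest dose that dependably moves mCherry out of the cytoplasm and onto the membrane, which gives you evidence of activation separate from BRET.

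Next, apply exactly that pulse to sensor-only cells bathed in substrate. You want a flat ratio. Your dark dishes cannot answer this question, since they never received the light.

Plot cyan and yellow individually too. A sharp, short-lived fall in cyan is a warning, but real BRET increases also cost cyan, so the sensor-only cells decide the matter.

If you ever have to stay near 440 nm, cut the dose as far as possible, measure how long those control cells take to recover, and leave those frames out of the fit.

Bear in mind that 490 nm is a practical choice with few alternatives tested, and a short, dim 440 nm flash might be harmless. Check on your own microscope, and check again if you swap the luciferase, substrate, or photoreceptor.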